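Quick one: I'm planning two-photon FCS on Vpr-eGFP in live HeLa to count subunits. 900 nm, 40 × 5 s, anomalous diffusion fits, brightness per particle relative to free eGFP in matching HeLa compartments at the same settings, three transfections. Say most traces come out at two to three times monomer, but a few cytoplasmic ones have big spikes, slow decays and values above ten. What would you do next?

I'd look at the individual 5-second records before interpreting those high values. Brightness analysis was built for solutions in which many independent particles cross the focus and the mean signal stays steady. Free eGFP comes close to that, and your quiet Vpr traces probably do too. The spiky ones don't, because a few rare objects dominate them.

Each species contributes to the correlation amplitude in proportion to its number times its brightness squared. For illustration, one particle with 100 tags per thousand dimers lifts the apparent brightness from two to nearly seven. A value above ten therefore needn't describe any actual complex, and an anomalous diffusion fit can absorb the slow tail without revealing the mixture. The objects could be large assemblies, aggregates or vesicles carrying many separate Vpr molecules, and FCS alone won't distinguish them.

The other assumption worth checking is that labels stay fluorescent while crossing the focus. Slowly moving Vpr can bleach more than free eGFP, so matched settings don't guarantee cancellation. That could seriously distort the slow objects, but it should be minor for the mobile majority if count rates are steady and relative brightness holds at lower power. Dark eGFP also makes the subunit count somewhat low, without undermining the evidence for oligomers.

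Next, I'd apply one fixed spike and drift criterion to both Vpr and free eGFP, refit the quiet segments, and report how many were set aside. I expect the quiet stretches of the odd traces to fall back towards two or three. Image those positions for puncta and see whether spikes track expression level. A tandem eGFP dimer would tighten the calibration. You can then report that mobile Vpr is mostly in small oligomers, averaging the brightness of dimers to trimers, with occasional large cytoplasmic objects whose subunit number is undetermined.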